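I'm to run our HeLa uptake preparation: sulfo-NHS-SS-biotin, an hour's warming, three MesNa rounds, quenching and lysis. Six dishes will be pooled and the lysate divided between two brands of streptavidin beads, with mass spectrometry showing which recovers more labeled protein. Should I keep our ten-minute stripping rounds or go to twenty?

Variation between dishes can't hurt, since they are pooled.

The preparation does rely on erasing a large outer pool to see a smaller inner one, and whatever escapes erasure joins the result. Uncleaved surface biotin can look like endocytosed protein, though labs differ on how much remains. For an uptake claim, I'd have to check never-warmed, stripped cells and perhaps mask the remainder with free streptavidin.

But that error needs a conclusion about where a protein was, and mine concerns only beads. Both brands receive the same mixture, and a biotinylated protein is a fair test of capture whichever side of the membrane it came from.

Longer stripping would gain me nothing and might detach cells. I'll keep the ten-minute rounds, add no block, split the lysate evenly and compare recoveries.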